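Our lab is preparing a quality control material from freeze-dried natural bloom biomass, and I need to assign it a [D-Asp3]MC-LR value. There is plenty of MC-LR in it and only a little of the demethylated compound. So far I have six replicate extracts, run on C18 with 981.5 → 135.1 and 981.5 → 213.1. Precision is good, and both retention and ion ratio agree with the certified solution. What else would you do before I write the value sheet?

I would hold the value until you have measured it with fragments specific to the demethylation site. Your biomass may carry dmAdda isomers alongside its MC-LR. They lack a backbone methyl in Adda, can overlap your analyte on C18, and produce both ions you monitored. Every replicate would then read equally high and still meet your identity criteria.

Reinject the extracts and calibrants, taking the amount from 981.5 → 539.3 and confirming it with 375.2 and, ideally, 599.4. Include their 14 Da counterparts, respectively 553.3, 361.2 and 585.3. If all three peak within the analyte window, note probable dmAdda isomers on the sheet.

Check on your column that [Dha7]MC-LR falls outside that window, since it also yields 539.3. MC-LR shows roughly where it elutes. The specific ions are less sensitive, so validate their quantitation limits and increase dwell times if necessary.

Assign the 539.3 result once the concentration from 375.2 agrees. There is too little evidence to predict your bias, but any excess from 135.1 will estimate it, and that older figure should be described as summed isomers.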